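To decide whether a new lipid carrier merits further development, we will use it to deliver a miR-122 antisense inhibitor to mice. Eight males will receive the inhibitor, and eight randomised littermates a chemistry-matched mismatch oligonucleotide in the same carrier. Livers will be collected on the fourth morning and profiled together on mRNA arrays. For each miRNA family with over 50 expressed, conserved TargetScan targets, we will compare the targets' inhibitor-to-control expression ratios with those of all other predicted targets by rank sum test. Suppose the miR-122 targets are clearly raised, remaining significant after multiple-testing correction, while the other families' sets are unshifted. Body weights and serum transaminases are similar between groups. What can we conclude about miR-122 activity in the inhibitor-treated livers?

The injected particles could remain in blood, reach the spleen or be swallowed by Kupffer cells, and material entering hepatocytes could stay trapped in endosomes. Any of these would make oligonucleotide in a liver homogenate a misleading measure of delivery. Here, however, the readout is target messenger RNA, and liver miR-122 is concentrated in hepatocytes. Inhibitor stranded elsewhere should not selectively raise its targets.

The carrier or oligonucleotide chemistry could alter expression through inflammation or lipid loading. The randomised littermates receive both, so those effects should largely cancel. Similar weights and transaminases also argue against gross injury. Sequence-specific side effects remain possible, but they have little reason to pick out transcripts sharing miR-122 sites. General interference with Argonaute should move other families' targets too, and those are unshifted.

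At harvest, trapped inhibitor could escape and bind miR-122 in the lysate. That could fool a direct assay of the miRNA, but it cannot make target transcripts accumulate after the cells have been destroyed. Several days in the animal is enough for that accumulation, and profiling the livers together limits batch differences.

The array values then become ratios and ranks. Comparing against other predicted targets reduces biases associated with long, conserved untranslated regions, while wrong predictions would mostly dilute a real signal. Correlated genes can make a rank sum P value too optimistic, but that hardly explains a clear shift in the intended family alone, in the expected direction, with eight mice per group. The size of the shift does not translate directly into a percentage of miRNA inhibited or hepatocytes reached.

I conclude that miR-122 activity was reduced in the inhibitor-treated livers relative to the mismatch controls, with no detectable disturbance of the other families tested. I am quite sure of that reading for these males at this dose and time. It supports functional delivery to hepatocytes and justifies continuing with the formulation, although it does not measure how much the carrier improves on unformulated inhibitor.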